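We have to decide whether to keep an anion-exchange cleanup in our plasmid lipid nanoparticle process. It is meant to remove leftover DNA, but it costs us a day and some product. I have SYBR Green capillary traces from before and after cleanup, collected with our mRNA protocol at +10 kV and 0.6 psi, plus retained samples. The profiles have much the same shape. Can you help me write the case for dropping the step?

First rerun the retained samples in a neutrally coated capillary, which suppresses electroosmotic flow, at −10 kV with 0.6 psi forward pressure. This brings leftover plasmid out well ahead of the particles. Your existing protocol resolves mRNA but superimposes plasmid on stained particles, so similar profiles cannot show that cleanup is useless. Experience with the reversed separation is limited, so verify that you recover a plasmid spike near your acceptance limit. Then compare calibrated free DNA before and after cleanup, and consider dropping the step only if untreated material already passes.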